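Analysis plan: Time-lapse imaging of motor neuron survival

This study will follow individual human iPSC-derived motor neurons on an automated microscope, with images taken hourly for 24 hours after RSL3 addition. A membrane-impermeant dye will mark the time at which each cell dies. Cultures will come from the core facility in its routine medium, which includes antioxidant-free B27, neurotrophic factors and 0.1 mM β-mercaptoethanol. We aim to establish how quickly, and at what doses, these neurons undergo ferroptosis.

The primary analysis will use wells treated without β-mercaptoethanol (BME). Imaging in the supplied medium alone could record protection by this thiol as slow or absent death. Antioxidant-free B27 does not remove that risk, and neither does the fact that RSL3 inhibits GPX4 downstream of cysteine supply. Support for the effect is limited and inconsistent across laboratories, so we will check it in parallel wells that retain BME.

Each differentiation will be divided between the two media at equal density, with all other supplements matched. Both will receive a rinse and full medium replacement, because topping up would merely dilute the BME. The recipe will also be checked for other antioxidants. RSL3 will be prepared in the corresponding medium in twofold steps from about 2 µM to below 1 nM.

Before analyzing treated wells, we will verify that vehicle-treated neurons tolerate BME withdrawal throughout imaging. Cell-free wells of each medium will define background fluorescence.

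For each well, survival will be the fraction of initially living neurons still alive at each hour. Percent viability will be 100 × treated survival / vehicle survival in the same medium. We will plot these time courses and fit dose-response curves at 24 hours, treating differentiations as the independent replicates.

Protection will be reported as EC50 with BME / EC50 without BME. If viability with BME stays above half, the highest dose will replace the numerator and the ratio will be labeled a lower bound. Conclusions about timing and all follow-up doses will rest on the BME-free wells.

Death will be attributed to ferroptosis if 1 µM liproxstatin-1 prevents it and GFP-free sister cultures show BODIPY-C11 oxidation. Should BME prove indispensable, survival in its presence will be reported as inconclusive about intrinsic resistance.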